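When a protein disappears from bacteria bathed in protease, it is easy to declare that it sat on their surface. But some engineered proteins may make the envelope leaky, allowing internal material to be digested too. The customary control protein can survive, possibly because it is anchored and harder to reach.

Another false impression arises when cell contents are spun through sucrose. A small RNA loosely attached to ribosomes can fall off and appear naturally free, although the ribosomes look excellent. Each procedure disturbs more than intended, and a durable reference conceals the damage.

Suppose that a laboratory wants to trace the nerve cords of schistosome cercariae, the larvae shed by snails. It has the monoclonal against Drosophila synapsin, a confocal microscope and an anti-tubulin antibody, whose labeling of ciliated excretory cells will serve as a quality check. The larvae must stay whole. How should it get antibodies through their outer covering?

Breaching a barrier exposes whatever lies behind it to the same treatment, and the least resistant components suffer first. Proteinase K, the tempting choice, could reach past the covering as it does in leaky bacteria. The excretory cells, like the ribosomes, would vouch only for themselves. Whereas the bacterial loss exaggerates surface display, loss here would understate the nerves.

Which structures suffer has to be learned by observation. In cercariae, Proteinase K impairs synapsin staining, probably by destroying the antibody's binding site. Even brief digestion often abolishes neural tubulin labeling while excretory cilia shine.

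The laboratory should fix for 2 hours in 4% formaldehyde, rinse, and permeabilize for 20 minutes in 1% SDS detergent in phosphate-buffered saline, with no protease. It should judge success by the nerves themselves, including two cords in the tail. If they are faint, it can try tyramide signal amplification, but should not add digestion.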